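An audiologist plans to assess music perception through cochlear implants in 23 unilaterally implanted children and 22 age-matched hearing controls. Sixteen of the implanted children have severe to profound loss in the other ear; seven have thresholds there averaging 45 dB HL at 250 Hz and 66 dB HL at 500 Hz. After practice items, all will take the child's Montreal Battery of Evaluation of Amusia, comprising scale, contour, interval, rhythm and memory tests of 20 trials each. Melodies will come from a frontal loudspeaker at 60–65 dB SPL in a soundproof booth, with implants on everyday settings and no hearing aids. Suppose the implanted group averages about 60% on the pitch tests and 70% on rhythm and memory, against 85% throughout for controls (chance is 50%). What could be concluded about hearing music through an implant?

An implant delivers the envelope of sound through a few broad frequency channels, preserving timing well but pitch only coarsely. A loudspeaker also reaches the other ear, so we should ask whether residual hearing could supply the missing pitch.

For sixteen children, the melodies are essentially inaudible in that ear. For the other seven, the average thresholds correspond to roughly 56 dB SPL at 250 Hz and 70 dB SPL at 500 Hz. Unaided, they would hear the lowest notes faintly and miss most higher ones. To produce the 60% pitch mean with everyone else guessing, those seven would need about 83%, nearly matching controls, which is implausible from such fragments. Even perfect scores from them could not alone produce the 70% means, and any acoustic help would only narrow the gap from controls.

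The results would therefore show that children hear music through an implant less accurately than their hearing peers, but retain useful ability. Scale, contour and interval discrimination are weakest, averaging only modestly above chance, while rhythm and memory for melodies are better preserved.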